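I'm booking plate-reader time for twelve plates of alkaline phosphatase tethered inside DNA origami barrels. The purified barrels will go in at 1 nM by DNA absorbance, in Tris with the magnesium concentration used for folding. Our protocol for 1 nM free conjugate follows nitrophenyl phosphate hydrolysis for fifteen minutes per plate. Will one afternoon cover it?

Most people would ask whether the barrels will unfold for lack of magnesium, but you are keeping it at the folding level. What I notice is a timetable inherited from the enzyme in another form. Enclosures aren't necessarily all filled, and enclosure may itself alter speed, so equal molarity needn't mean equal reaction time. Slow barrels would overrun your booking, while fast ones could leave the linear range early.

For phosphatase this is only a suspicion. Even for horseradish peroxidase, labs get conflicting results, for reasons not established. Open tubes at pH 5 can give a fifth of the free rate or less, depending on substrate, whereas well-filled closed cages at pH 7.5 can give nearly tenfold higher turnover.

Before booking, run one plate with barrels from 0.1 to 40 nM beside 1 nM free conjugate, all in your buffer and substrate. Express the barrels' blank-corrected initial slope per mole as a multiple of the conjugate's. Divide 1 nM by that multiple, confirm that this concentration gives usable colour at fifteen minutes, and then reserve the afternoon.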